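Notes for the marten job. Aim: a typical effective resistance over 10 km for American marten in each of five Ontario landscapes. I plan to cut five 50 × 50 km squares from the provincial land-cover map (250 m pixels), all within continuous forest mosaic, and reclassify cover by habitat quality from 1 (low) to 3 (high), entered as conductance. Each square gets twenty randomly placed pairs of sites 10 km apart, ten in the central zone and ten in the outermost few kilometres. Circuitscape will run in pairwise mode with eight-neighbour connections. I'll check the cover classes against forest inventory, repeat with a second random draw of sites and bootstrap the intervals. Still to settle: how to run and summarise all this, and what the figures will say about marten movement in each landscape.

The main thing to consider is what cutting out the squares does. Circuitscape treats a map edge as an impassable wall, whereas your forest continues beyond it. Effective resistance depends on all parallel routes, so pairs near the edge lose pathways that exist on the ground.

For a uniform grid at your resolution, I roughly estimate that a 10 km pair lying parallel to an edge has its resistance inflated by 15% at 3 km from it, by 30% at 1 km, and nearly twofold right against it. Central pairs should be off by only a few percent. With half your pairs near edges and conductance spanning only 1 to 3, this could rival the differences between landscapes. A second draw and bootstrapping would reproduce the bias.

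There is also the assumption that habitat quality measures ease of travel, since martens may cross poor cover quickly. That limits interpretation, but only undermines the comparison if plausible alternative scores, such as 1, 3 and 10, reorder the landscapes.

As planned, the outer pairs will read too high and inflate each landscape's average. Recut each square with about 20 km of real surrounding cover, keep the sites inside the original square, and widen the buffer once to confirm that the values have stabilised. Run only the twenty designated pairs, then report each landscape's mean, spread and bootstrap interval, with central and outer pairs also shown separately. If you cannot buffer, use the central pairs alone and describe them as representing the interior. Lower resistance will then mean more or better modelled routes over 10 km. It will not give a movement rate, and high unbuffered values near the edges would be no evidence that martens are impeded there.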